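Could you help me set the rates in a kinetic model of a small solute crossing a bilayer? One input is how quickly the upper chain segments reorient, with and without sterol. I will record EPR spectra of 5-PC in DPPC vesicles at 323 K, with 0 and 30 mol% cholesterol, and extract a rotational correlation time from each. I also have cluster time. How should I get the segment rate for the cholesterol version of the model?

The usual approach divides the lipid's rate by the probe's slowdown, but that could build a false change into your model. In simulated fluid DPPC, cholesterol slows this nitroxide about twofold, while the host's carbon 5 becomes much more ordered with almost the same effective correlation time. That rests on one force field, and results differ between labs, so check it first.

Simulate both labelled compositions at 323 K. Follow the cross product of the nitroxide's two N–C bonds, and that of the two C–H bonds at host carbon 5. For each unit axis u, calculate C(t) = ⟨P2(u(0)·u(t))⟩, running until it plateaus. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², keeping the order S apart from the effective time wτ1 + (1 − w)τ2. Take errors from independent runs, and compare predicted spectra with yours.

Use the probe's factor only if it matches the host's within small errors. If they differ beyond error, leave it out and use the host's own time ratio, identified as a simulation estimate.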